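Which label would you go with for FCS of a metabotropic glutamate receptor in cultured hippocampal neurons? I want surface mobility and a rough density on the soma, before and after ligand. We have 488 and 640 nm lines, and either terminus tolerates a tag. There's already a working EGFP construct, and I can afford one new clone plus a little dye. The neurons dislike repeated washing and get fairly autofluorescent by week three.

I'd use your one clone for an N-terminal SNAP-tag, inserted after the signal peptide, and label it with a cell-impermeant far-red dye such as SNAP-Surface Alexa Fluor 647. This tagging position is well established for mGluRs. You label only surface receptors, avoiding the intracellular pool that EGFP reports, and autofluorescence is much lower at 640 nm.

Start with 200 nM to 1 µM dye for 20 to 30 minutes at 37 °C in conditioned medium. To spare the neurons, dip the coverslip once in a large volume of warm imaging buffer and transfer it to a fresh chamber. A little remaining dye can be fitted as a fixed fast component. Keep the power low, because Alexa 647 blinks and bleaches, and measure within about 30 minutes to limit internalization.

For density, check once that labeling saturates and measure background on untransfected neurons given the same dye. Remember that N counts diffusing particles, so a dimer counts once. Choose dim cells, record the same somata before and after ligand, and include a vehicle control.

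If even one rinse is too much, HaloTag with the impermeant, fluorogenic JF635i ligand is the better clone, so try a mock rinse before ordering. Meanwhile, use the EGFP construct in younger cultures to work out expression and ligand timing. In those curves, a decay near 1 ms may be intracellular receptor, and calling that blinking would inflate surface density. If it lengthens with a wider pinhole, fit it as 3D diffusion and count only the slow component.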